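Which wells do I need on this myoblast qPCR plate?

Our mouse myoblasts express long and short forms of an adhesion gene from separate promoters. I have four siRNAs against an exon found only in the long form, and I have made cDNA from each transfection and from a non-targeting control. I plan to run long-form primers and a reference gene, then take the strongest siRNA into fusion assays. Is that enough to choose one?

Measure the short form as well, for each of the four siRNAs. An siRNA that matches one isoform often reproducibly raises or lowers another, even across separate promoters. The direction depends on the siRNA, so checking one tells you little about the other three. The short form will usually move less than the long form, leaving a skewed ratio that your planned plate cannot reveal.

Run long-form, short-form and shared-region assays on three independent transfections, adding an independent control transfection to gauge noise. Use 2^(−ΔΔCt) to get the long-form level T and short-form level S relative to control, and report both with T/S. Believe a shift that recurs and exceeds control variation.

Keep every siRNA that lowers the long form both absolutely and relative to the short form, even if S moves. If both fall about equally, you have whole-gene knockdown. Take several siRNAs into the fusion assay, since a defect that persists whichever way S moves is more convincing.

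The evidence for these shifts comes from few genes, and some siRNAs cause none, so let your plate establish their size.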